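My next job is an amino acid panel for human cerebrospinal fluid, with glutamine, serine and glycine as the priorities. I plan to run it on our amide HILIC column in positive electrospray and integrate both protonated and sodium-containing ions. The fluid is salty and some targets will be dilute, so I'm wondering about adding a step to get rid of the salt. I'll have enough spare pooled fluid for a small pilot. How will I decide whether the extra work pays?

My instinct is to look for smaller sodium adducts, but that could make me discard something useful. In human plasma on this column type, cation exchange shrinks the sodium cluster over tenfold and still boosts [M+2Na−H]⁺ for most amino acids that come out after sodium. That isn't established for spinal fluid, so my pilot will be one pool, in triplicate with cleanup and in triplicate without.

Each 100 µL aliquot gets 300 µL of cold acetonitrile and a spin. Three supernatants go over 30 mg Oasis MCX cartridges, conditioned with methanol and water. To each flow-through I'll add the eluates from 500 µL of methanol and 500 µL of 1:1 methanol:water, both made with 0.0125% ammonium hydroxide. All six preparations get dried and redissolved in 100 µL of 90% acetonitrile, alongside a cartridge blank for plasticizers.

I'll read desalting from the sodium formate band at m/z 226.95, and benefit from each target's absolute protonated and adduct areas, kept separate. If the band shrinks and my targets improve, I'll adopt the cleanup even if the adducts grow. If not, I'll use precipitation alone.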